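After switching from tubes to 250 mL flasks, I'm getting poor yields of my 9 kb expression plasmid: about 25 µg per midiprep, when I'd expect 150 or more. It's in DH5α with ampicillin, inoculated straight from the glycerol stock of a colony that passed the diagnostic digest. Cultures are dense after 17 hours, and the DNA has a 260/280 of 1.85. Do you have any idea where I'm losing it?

My best bet is that much of your culture has lost the plasmid. Secreted beta-lactamase clears ampicillin within hours, so over 17 hours, cells without plasmid can take over and still give you a dense flask. Your 260/280 only says that the DNA you recovered is reasonably clean.

These are the causes I'd consider, in order:

1. Selection is failing. Streak the stock on a fresh plate, grow one colony in 3 mL LB for about 8 hours, then pellet it and resuspend in fresh medium to remove the enzyme. Dilute 1:500 to 1:1000 and harvest after 12 to 14 hours. Use 100 µg/mL carbenicillin if you have it, as it is more stable.
2. The prep is overloaded. Too many cells lyse poorly, especially from rich medium. Stay within the kit's limit, usually 25 to 50 mL of LB for a high-copy plasmid, or scale up all three lysis buffers.
3. The flasks are poorly aerated. Put no more than 50 mL in each, with a loose cap, and shake at 220 to 250 rpm.
4. DNA is being lost at the end. Isopropanol pellets are glassy and easily poured away, so mark the tube and keep the supernatant. Warming the elution buffer to about 50°C can also help.

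To tell these apart, miniprep 2 mL from your next flask just before harvesting. A good yield, roughly 6 µg or more, points to the midiprep, so run saved lysate, flow-through and eluate on a gel to find the loss. A poor yield points to the culture. Plate dilutions with and without ampicillin too, as far fewer colonies on ampicillin confirms plasmid loss.

If yields stay low, retransform verified DNA and try 30°C or a strain such as NEB Stable, in case the insert is burdensome. Check the origin as well, because 25 µg can be normal for a low-copy backbone such as pET.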